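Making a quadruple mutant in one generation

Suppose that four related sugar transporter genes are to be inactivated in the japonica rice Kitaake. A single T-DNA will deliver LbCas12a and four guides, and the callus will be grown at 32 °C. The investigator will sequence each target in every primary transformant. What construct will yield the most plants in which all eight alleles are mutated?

Although Cas12a processes its own arrays, a compact array bearing only terminal ribozymes can edit poorly, even from its own strong Pol II promoter. The preferred starting construct places tandem hammerhead–crRNA–HDV units, one per target, under a dedicated Pol II promoter such as maize ubiquitin. Biallelic editing at four targets is then nearly complete.

Because outcomes differ between laboratories, test both layouts in parallel with identical spacers. Sequence 30–60 independent lines of each and score the proportion biallelic throughout. Choose the tandem units when they are clearly superior, and retain the array when it equals or exceeds them.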